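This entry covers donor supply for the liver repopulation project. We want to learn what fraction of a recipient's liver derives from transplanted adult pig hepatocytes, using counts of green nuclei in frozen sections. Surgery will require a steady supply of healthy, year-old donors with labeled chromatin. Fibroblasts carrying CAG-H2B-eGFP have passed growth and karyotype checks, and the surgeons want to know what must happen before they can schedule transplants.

1. Replace the CAG cells. Their piglets could look normal yet develop severe neurodegeneration at three to five months, before donor age. Overexpression is suspected but unproven.
2. Knock promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving actin and its polyadenylation signal. Roughly half the brightness is ample and permits healthy breeders.
3. Clone from uniform, junction-verified heterozygotes and breed to wild types, because homozygotes are untested.
4. Schedule transplants once founders and offspring show normal gait well past five months, because newborn examinations miss this disease.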